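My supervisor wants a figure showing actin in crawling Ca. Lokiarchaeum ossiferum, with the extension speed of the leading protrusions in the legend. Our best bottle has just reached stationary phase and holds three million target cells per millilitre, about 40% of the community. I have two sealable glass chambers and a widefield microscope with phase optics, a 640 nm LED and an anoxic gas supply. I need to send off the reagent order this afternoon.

I should order original SPY650-FastAct and stain only one of my two chambers, at 1:1,000 for no less than three hours. FastAct_X sounds better for moving structures, but its advantage belongs to eukaryotic cells. Like SiR-actin, it scarcely labels this species. The stained chamber will provide the actin picture, although its protrusions will probably grow about half as fast as usual. The legend's speed must come from the unstained chamber, filled from the same bottle and filmed by phase contrast. Comparing the two will check that slowdown, which is only roughly known.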